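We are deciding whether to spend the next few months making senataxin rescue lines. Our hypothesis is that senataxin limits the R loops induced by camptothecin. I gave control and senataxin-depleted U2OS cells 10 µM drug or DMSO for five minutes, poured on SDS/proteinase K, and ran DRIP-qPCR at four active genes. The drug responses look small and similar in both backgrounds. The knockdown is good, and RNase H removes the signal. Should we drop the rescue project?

Hold that decision until you have repeated the experiment with a washout. Your lysis denatured Top1 while it was trapped on cleaved DNA, leaving nicks that can no longer close. These appear to destabilize nearby hybrids during extraction, which could conceal induction in both backgrounds along with any difference between them. DMSO samples largely escape the loss, and RNase H sensitivity says nothing about material already gone.

1. Set up all four conditions in independent replicates and apply the same five-minute pulse.
2. Aspirate, rinse with warm PBS, and leave every dish in drug-free medium at 37°C for 15 minutes so that Top1 can reseal. This is the change that counts.
3. Aspirate again, add room-temperature SDS/proteinase K, and scrape. Keep an immediately lysed set for comparison.
4. Extract and fragment as before, add a hybrid-containing spike-in, and immunoprecipitate, retaining your RNase H control.
5. Divide each gene's percent input by the spike-in's. Calculate drug over DMSO within each background, then divide the knockdown fold change by the control fold change.
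6. Check resealing in both backgrounds using parallel dishes. Lyse in 1% SDS without proteinase K, sonicate, and add 0.1 volume of 2.5 M KCl on ice. Wash and deproteinize the pellet, then quantify your four genes. If protein-linked DNA remains enriched after recovery, test further intervals and adopt the shortest that brings both backgrounds near baseline.
7. Crosslink another set as the pulse ends and perform ChIP for catalytically inactive RNase H1. This tests whether gains precede the washout, which matters because senataxin depletion might also alter hybrid decay during recovery.

The nick explanation is an inference, and 15 minutes rests on limited evidence, so keep those checks and report both timings. A ratio reproducibly above one in step 5, backed by the crosslinked samples, would justify making the rescue lines.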